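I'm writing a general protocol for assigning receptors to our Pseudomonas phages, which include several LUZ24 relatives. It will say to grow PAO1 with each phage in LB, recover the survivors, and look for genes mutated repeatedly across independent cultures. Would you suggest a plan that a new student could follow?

Make the choice of medium step one. Survivors are informative only when sensitive cells die, and in LB some LUZ24 relatives kill too few to select resistance. Acetate minimal medium lets those phages clear PAO1 and bring up mutants lacking the receptor Psl, for reasons still unresolved. Labs disagree in their results, so have the student track each phage's killing in both media for 24 hours beside uninfected cultures. Retain LB for phages that clear it and give verified receptor mutants. For the rest, select in minimal medium wherever it produces clearing.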